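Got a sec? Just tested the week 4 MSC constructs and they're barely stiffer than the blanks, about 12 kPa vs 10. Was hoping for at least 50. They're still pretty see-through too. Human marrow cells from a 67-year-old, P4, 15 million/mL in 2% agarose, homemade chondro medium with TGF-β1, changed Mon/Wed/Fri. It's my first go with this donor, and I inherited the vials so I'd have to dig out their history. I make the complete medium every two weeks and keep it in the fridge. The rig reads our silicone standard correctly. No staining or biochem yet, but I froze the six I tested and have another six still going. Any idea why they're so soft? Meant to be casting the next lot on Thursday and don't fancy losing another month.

Soft and see-through means they've made little matrix, and I'd suspect the stored medium first.

- TGF-β can lose activity over two weeks in the fridge, and plain ascorbate goes much faster. Add 10 ng/mL TGF-β1, 50 µg/mL ascorbate-2-phosphate and 100 nM dexamethasone fresh at each feed. Check the recipe includes high glucose, ITS+ and proline.
- The cells are a close second, since older donors at P4 can respond poorly. Dig out that history, and try an earlier passage expanded with FGF-2, or a proven donor.
- Your density is lowish for human MSCs in agarose, making 50 kPa at four weeks ambitious. Try 30 to 60 million/mL for six to eight weeks.

Before Thursday, halve a live construct for live/dead and Alcian blue, and run DMMB and DNA on three frozen ones. Mostly dead cells would send me first to casting temperature (aim for 37 to 40°C). If that was fine and they were expanded serum-free, try a few new gels with and without 5% defined expansion medium (such as SPE-IV) throughout, and compare live/dead at day 10. Such cells can die in agarose in serum-free medium that suits pellets, and the supplement may prevent it. Live cells with little GAG point to medium or donor. Switch the remaining five to fresh medium now.

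I'd postpone the big cast unless you have proven cells. Use Thursday to set up 250,000-cell pellets in fresh versus stored medium, ideally alongside a second donor, and measure GAG at day 14. If fresh medium rescues them and your gels are viable, carry on. If only the other donor responds, switch cells.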